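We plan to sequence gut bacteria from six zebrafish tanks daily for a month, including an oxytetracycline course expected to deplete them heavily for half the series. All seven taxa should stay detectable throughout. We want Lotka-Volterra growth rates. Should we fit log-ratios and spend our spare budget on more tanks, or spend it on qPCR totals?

Zeros are the usual worry with log-ratios, but your taxa should remain detectable. I'm more concerned that the fit would freeze a quantity you expect to collapse, because other estimates bend to accommodate a false constant. Calibrate a voltage dye using overstated sodium permeability, and you get a smooth curve with an exaggerated sensitivity.

Your false constant is total load. Although it multiplies only interactions, those hold up fairly well in mice, and perturbation effects better still. It is growth rates that can cease to agree with absolute fits, probably because intercepts take up the discrepancy. The evidence is slim, and for fish this is a suspicion, but extra tanks might only reinforce a misleading ranking.

Choose qPCR. Divide the totals by their grand mean, and if their variance is near or above 1, don't interpret log-ratio growth rates. To test the suspicion, run ridge fits both ways, subtract the reference taxon's values from the absolute estimates, and correlate the growth rates.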